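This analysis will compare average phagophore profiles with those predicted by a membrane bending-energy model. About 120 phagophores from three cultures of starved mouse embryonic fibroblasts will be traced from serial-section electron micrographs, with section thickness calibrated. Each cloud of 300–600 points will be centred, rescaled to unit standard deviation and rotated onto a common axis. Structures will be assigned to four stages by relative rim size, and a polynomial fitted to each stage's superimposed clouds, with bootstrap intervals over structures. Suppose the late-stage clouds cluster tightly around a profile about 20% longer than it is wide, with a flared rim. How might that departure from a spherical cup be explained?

Centring, uniform rescaling and rotation remove position, size and orientation while preserving proportions. If large and small phagophores had substantially different forms, their normalised clouds would spread into a broad band or separate tracks. Tight late-stage clustering therefore means that pooling has revealed a shared shape, and the elongation and flare can be read as typical features.

Bending energy offers a natural explanation. A phagophore consists of two closely spaced membranes joined at a sharply curved rim. That rim is energetically costly, which favours a narrow opening, but the adjoining sheet need not remain spherical. By flaring outward into a catenoid-like neck, it acquires two opposing principal curvatures that largely cancel, making the region cheap to bend. The body joins this neck smoothly and is drawn out along the axis.

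We will minimise the model's energy at the measured relative rim size and compare its profile with the bootstrap intervals. Reproducing both the flare and the 1.2 aspect ratio would indicate that membrane elasticity is sufficient to explain the shape.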